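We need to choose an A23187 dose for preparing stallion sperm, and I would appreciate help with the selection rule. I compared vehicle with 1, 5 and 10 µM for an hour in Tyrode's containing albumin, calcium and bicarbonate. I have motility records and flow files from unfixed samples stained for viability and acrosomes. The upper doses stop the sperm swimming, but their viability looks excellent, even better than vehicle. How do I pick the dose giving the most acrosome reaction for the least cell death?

Viability that improves as swimming stops is the warning sign. In capacitating medium, motile sperm agglutinate and get gated out, so your vehicle can look 20–30 points less viable than it is, with inflated total acrosome reaction. Ionophore immobilizes sperm and releases live cells into the gate. Your comparison can therefore hide both toxicity and induction. Check whether the gated fraction rises with dose, then repeat the series as follows, incubating in darkness at room temperature.

1. Measure total motility on a separate aliquot.
2. Dilute about twentyfold to one million sperm/mL in 1 mL of Dulbecco's PBS with calcium and magnesium.
3. Stain with 1 µL of fixable red amine-reactive dye for 30 minutes. This must precede dispersal, which damages membranes.
4. Add 145 µL of 16% paraformaldehyde. Refrigerate for six hours at most.
5. Spin, resuspend in 1 mL of wash buffer (calcium- and magnesium-free PBS with 2 mg/mL BSA), and spin again.
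6. Resuspend in 200 µL of 1% Triton X-100 for 10 minutes. The high concentration helps separate the cells.
7. Add 800 µL of wash buffer, spin, and resuspend in 133 µL of Accumax.
8. Add 10 µL of FITC-PSA (about 37.5 µg/mL final, confirmed by titration) for 10 minutes.
9. Add 200 µL of Accumax and acquire.

Score low red fluorescence as membrane-intact and low PSA fluorescence as reacted. In the vehicle, intact minus motile should be near zero or positive. If it is well below minus four points, inspect for clumps. This approach has been checked in few stallions, so do that subtraction for each of yours.

Then choose the lowest dose giving a near-maximal live reacted percentage with acceptable loss of integrity against the new control. Live reacted values may change little, but the apparent cost in survival can change greatly. Report motility too, since live reacted sperm may be immotile.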